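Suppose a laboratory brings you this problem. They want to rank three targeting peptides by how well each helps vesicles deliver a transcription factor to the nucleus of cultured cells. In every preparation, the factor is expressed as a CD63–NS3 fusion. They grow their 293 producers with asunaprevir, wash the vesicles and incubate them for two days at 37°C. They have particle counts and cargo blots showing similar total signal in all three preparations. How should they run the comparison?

The detail that should catch your eye is the asunaprevir in the producer culture. Cargo made that way remains almost entirely attached to CD63, and those two warm days do essentially nothing to detach it. Total blot signal hides this. All three peptides could look useless simply because the factor is stuck to a membrane.

So first, have them transfect again and grow the cells in serum-free medium at 37°C with no inhibitor. You might worry that the protease will cut everything too early. It appears to be slow enough that some fusion gets into forming vesicles and lets go of its cargo there.

Second, they need two small controls. One gets 3 µM asunaprevir and shows where intact fusion runs. The other expresses the factor with no anchor, and should load next to nothing.

Third, they harvest at 48 hours and work at 4°C through differential spins, an iodixanol float and a PBS wash. The vesicles go straight to analysis or to −80°C. Whatever has been cleaved by then is what they have.

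Fourth, they blot cells and vesicles with an antibody that sees the released factor. Look for the free protein, with the fusion around 60 kDa above it. Divide free by free plus fusion. Then work out free factor per particle, because a peptide preparation could win merely by carrying more.

Fifth, they add proteinase K with and without detergent. Cargo that is really inside disappears only with detergent.

Now they can compare peptides at matched amounts of free cargo. They may still need help with endosomal escape, so they should test about 50 µM chloroquine and titrate its toxicity.

Remember that the loading evidence is only representative blots of Cre from one producer line. If they are tempted by a lower drug dose or early withdrawal, both are untested. They should compare either with drug-free production and follow cleavage over time in an aliquot.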